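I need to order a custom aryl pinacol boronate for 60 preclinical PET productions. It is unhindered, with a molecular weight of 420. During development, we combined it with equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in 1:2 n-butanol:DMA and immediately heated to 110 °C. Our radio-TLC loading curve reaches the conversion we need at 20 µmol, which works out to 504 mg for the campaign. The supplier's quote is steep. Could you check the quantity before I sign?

Your arithmetic is right, but the curve may overstate your needs. Combining everything at once can halve conversion at low loading compared with letting copper and fluoride mix first. Remeasure before ordering.

1. Take up the dried fluoride in 200 µL n-butanol. Add about 4.9 mg of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature with no boronate present. This is the change that matters most.
2. Add 7 µmol of boronate (2.94 mg) in 300 µL DMA. Heat at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.
3. Run replicates alongside your old order at the same loading, since the benefit is not established across substrates.
4. Keeping the pre-stir, adjust boronate and copper together to find the lowest loading that reliably meets your target. Confirm it with a full purification.
5. Calculate the order in mg as 60 × loading in µmol × 0.420, and add a reserve for failed runs.

If 7 µmol proves sufficient, you would need about 176 mg before the reserve.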